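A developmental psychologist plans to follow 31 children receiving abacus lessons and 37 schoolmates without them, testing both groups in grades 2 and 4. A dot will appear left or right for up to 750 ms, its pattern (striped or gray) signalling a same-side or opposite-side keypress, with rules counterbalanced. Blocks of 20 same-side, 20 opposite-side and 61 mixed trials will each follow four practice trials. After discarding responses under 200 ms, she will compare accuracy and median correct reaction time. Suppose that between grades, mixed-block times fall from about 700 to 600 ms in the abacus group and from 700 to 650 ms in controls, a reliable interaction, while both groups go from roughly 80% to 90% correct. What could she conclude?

This task builds up its demands across blocks. Same-side trials mainly measure basic perceptual and response speed, and opposite-side trials add the need to inhibit the natural response towards the dot. Mixed trials require the child to hold both rules in mind and select between them as the pattern changes. Median correct reaction time in that block therefore reflects how efficiently the child responds under switching demands, with little influence from anticipations or occasional lapses.

Reaction time has to be read alongside accuracy, because a child can get faster simply by answering less carefully. If that explained the abacus group's extra speed, their accuracy should have fallen, or at least improved less than that of the controls. Instead, both groups rose from roughly 80% to 90%. That is also far enough below ceiling for appreciably hastier responding to show up as extra errors. The abacus children are faster at the same level of accuracy, so a speed-accuracy trade-off is not a good explanation.

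She can conclude that both groups became faster and more accurate between grades 2 and 4, as expected with maturation and familiarity, and that the abacus group improved more. From the same starting point, they gained about 100 ms against 50 ms, and the reliable interaction supports that extra gain of roughly 50 ms. Her single-rule blocks will help describe it, since an advantage concentrated in the mixed block would point to managing and switching rules, whereas a proportionate advantage in all blocks would point to general speed.

Abacus lessons were thus associated with a greater improvement in mixed-block efficiency, at no cost in accuracy. How firmly she can attribute this to the lessons depends on how children came to receive them, but the difference represents a real gain in performance.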